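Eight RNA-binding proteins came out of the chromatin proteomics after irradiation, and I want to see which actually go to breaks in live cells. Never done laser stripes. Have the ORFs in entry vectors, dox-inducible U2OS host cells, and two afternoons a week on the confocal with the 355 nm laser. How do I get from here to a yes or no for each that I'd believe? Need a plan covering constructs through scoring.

I'd make inducible GFP pools and score them against controls on three separate days. Recombine each ORF into N- and C-terminal GFP vectors (the latter needs no stop codon), with GFP-NLS as the negative, XRCC1 as the positive and FUS as a modest RNA-binding recruiter. Induce for 24 hours, titrating dox from 10 to 1,000 ng/mL for dim expression, and check size and localization.

Spend your first week setting the dose. Grow cells on gridded glass with 10 µM BrdU for 24 hours, image at 37 °C, and find the lowest power giving FUS recruitment and confined γH2AX tracks without GFP-NLS accumulation.

Take three baseline frames, then image every 2 to 5 seconds for two minutes and every 30 seconds to 15 minutes, since these proteins often visit briefly. Stripe several nuclei per field, aiming for ten per construct per day, with controls every session. Screen both orientations once, repeat the better one, and allow about six weeks.

Divide background-subtracted track intensity by nucleoplasm intensity, avoiding nucleoli, and normalize to baseline. Call yes when enrichment exceeds the GFP-NLS range on all three days, and no detectable recruitment when both orientations fail with working controls. Score exclusion separately, as it is common here.

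A dim splicing factor may be too occupied with splicing to stripe. Before calling one negative, try roughly threefold higher expression and, separately, an hour of 50 µM DRB or 100 nM spliceostatin A against vehicle, since blocking transcription or splicing may free it. Score stripes seen only this way as conditional, because they don't establish normal recruitment.

Confirm hits with endogenous staining, and check negatives at your proteomics time point. Stripes contain mixed lesions, so use FokI or AsiSI to establish recruitment specifically to double-strand breaks.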